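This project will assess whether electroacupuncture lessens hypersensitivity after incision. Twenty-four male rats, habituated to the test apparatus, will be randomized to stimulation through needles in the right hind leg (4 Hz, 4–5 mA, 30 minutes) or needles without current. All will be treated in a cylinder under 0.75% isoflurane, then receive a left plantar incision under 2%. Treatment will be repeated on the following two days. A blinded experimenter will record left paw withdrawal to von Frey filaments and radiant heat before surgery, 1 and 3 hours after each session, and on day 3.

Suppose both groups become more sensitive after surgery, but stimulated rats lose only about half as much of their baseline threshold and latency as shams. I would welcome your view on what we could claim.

I first wonder what the isoflurane does besides keeping the rats still. It can alter withdrawal responses during recovery, and the cylinder and needles could add some stress-induced analgesia. But both groups receive the same anaesthetic, restraint and needling, and most of such a light dose should have cleared within an hour. To explain a halving of hypersensitivity, sedation would have to be substantial and persist selectively in stimulated rats. I see little reason to expect that, especially at three hours.

The current is the one thing that differs, so I ask what else it does. At 4–5 mA it will probably make muscles twitch, and a tired or sore leg could change withdrawal or weight bearing. However, the right leg is stimulated and the left paw is tested, so local fatigue or needle injury cannot directly weaken the responding limb. A postural effect large enough to produce this result in both mechanical and heat tests seems unlikely without an obvious limp.

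That current may also recruit nociceptive fibres and engage general pain inhibition or a stress response. Light anaesthesia should limit distress without abolishing those pathways. This is plausible, but it would be a way in which the stimulation works, so it limits claims about mechanism while leaving the treatment effect intact.

I would claim that this electroacupuncture regimen, begun before incision and delivered to the opposite leg, reduced postoperative mechanical and heat hypersensitivity by about half relative to needling without current, in male rats at the times where the difference was seen. The contralateral effect suggests a central or systemic action. The design does not establish acupoint specificity, a particular transmitter, relief of spontaneous pain, or the separate contributions of treatment before and after surgery, but it supports the conclusion you set out to test.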